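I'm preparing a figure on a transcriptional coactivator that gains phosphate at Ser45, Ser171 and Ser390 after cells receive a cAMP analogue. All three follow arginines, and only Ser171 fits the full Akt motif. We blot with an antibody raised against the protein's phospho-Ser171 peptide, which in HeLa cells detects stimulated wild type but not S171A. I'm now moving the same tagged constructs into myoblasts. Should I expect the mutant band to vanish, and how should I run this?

Yes, expect S171A to lose the band. A band tends to outlast a single substitution when a general motif antibody recognizes several phosphorylated basic sites on the same protein. Your antibody is specific for phospho-Ser171 and has already been validated against that mutant, so phosphorylation at Ser45 and Ser390 should not keep it visible.

Run the ordinary comparison.

1. Express wild type and S171A at similar levels in the myoblasts, and include an empty-vector control.
2. Give each culture either vehicle or the cAMP analogue, then lyse with phosphatase inhibitors.
3. Immunoprecipitate through the tag to separate your construct from the endogenous coactivator.
4. Blot for phospho-Ser171 and for the tag, keeping exposures in the linear range, and divide the first signal by the second.

If wild type shows induction and the mutant stays at background with comparable recovery, report that cAMP signalling increases Ser171 phosphorylation of your construct in myoblasts. The two constructs you already have are sufficient for this figure.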